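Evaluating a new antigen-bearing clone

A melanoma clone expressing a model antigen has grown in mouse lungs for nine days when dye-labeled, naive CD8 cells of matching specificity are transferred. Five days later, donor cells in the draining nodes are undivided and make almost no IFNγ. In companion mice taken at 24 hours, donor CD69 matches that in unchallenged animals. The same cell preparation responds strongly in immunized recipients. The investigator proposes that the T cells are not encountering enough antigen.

Accept that interpretation, and proceed to the usual checks of antigen supply. Confirm that the nodules still express the antigen, test whether the clone stimulates the T cells in culture, and move to a higher-expressing clone if the project requires priming.

Low IFNγ would be misleading if recognition were intact. Small, established lung melanomas, even stable ones, can induce CD69 and division in tumor-free nodes while generating few effectors. Good IFNγ production is then largely confined to transfers made a day after seeding, probably as a side effect of injection. In that setting, blaming scarce antigen mistakes incomplete differentiation for ignorance.

Here, however, CD69 was at baseline at 24 hours, when recognition should have been visible. The undiluted dye agrees, and the immunized recipients show that the cells were competent. There is no sign of a response that began and then stalled, so a staggered transfer series with invasion mapping is unnecessary.

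Outcomes vary with the antigen and between laboratories. Check early CD69 again whenever you change clones.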